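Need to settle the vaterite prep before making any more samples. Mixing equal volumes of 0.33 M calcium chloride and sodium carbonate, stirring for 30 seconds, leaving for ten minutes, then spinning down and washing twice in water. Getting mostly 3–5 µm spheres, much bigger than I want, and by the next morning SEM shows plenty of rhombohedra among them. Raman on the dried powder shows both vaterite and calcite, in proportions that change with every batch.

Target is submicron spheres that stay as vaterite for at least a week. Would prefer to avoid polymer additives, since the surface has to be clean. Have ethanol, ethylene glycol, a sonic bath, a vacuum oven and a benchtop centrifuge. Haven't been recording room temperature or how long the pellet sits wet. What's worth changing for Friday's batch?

For Friday, I'll precipitate in about 80% ethylene glycol, wash in ethanol and dry straight away. Vaterite dissolves and recrystallises as calcite in water, so the washes and variable wet time probably explain the rhombohedra and shifting Raman proportions. Glycol tackles size by favouring nucleation and slowing growth.

- I'll mix 2 mL of each 0.33 M stock with its own 10 mL of glycol, then combine them quickly with hard stirring. That gives about 65 mg at most.
- Precipitation is slower in glycol, so I'll stir covered for about two hours, in a water bath at a recorded 20–25 °C.
- The mixture is viscous, so I'll dilute with an equal volume of ethanol just before spinning at roughly 5,000–10,000 g for ten minutes, longer if it stays cloudy.
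- Three ethanol washes, with brief sonication to redisperse, should remove most of the glycol.
- The pellet goes straight into the vacuum oven at 40 °C overnight, then into a sealed vial over desiccant.

I'll log the time from mixing to drying, prepare SEM stubs from ethanol, and run Raman on days 0, 1 and 7. Calcite's 711 cm⁻¹ band and vaterite's bands near 740–750 cm⁻¹ are easier to separate than the overlapping main peaks. Calcite on day 0 points to the reaction or workup, so I'd shorten the stir first. If it only appears later, moisture is getting in during storage.

If the particles are still too big, I'll try 0.1 M stocks at the same glycol fraction. Pulling aliquots at 30 and 60 minutes will also show whether stopping earlier helps. If C–H bands reveal leftover glycol, I'll add ethanol washes, while residual salt calls for one very quick water rinse followed immediately by ethanol.

A week is realistic dry or in absolute ethanol. Bare vaterite is unlikely to last that long in water, so I'll make any aqueous suspensions just before use.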